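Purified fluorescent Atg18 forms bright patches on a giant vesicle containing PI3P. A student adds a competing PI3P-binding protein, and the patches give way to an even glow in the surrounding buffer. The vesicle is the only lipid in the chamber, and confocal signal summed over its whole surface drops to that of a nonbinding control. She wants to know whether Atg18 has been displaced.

Start from what contributes to the image:

Total signal = resolved membrane signal + unresolved membrane signal + free protein signal.

In cells, the last two terms look alike, so vanished puncta call for fractionation. Here the only membrane is one fully measured vesicle, making the unresolved term zero. Protein that merely spread across its surface would still count in the sum.

The usual calculation therefore holds: fraction remaining bound = (surface signal after − nonbinding control)/(surface signal before − nonbinding control). Her numerator is about zero, so she can report displacement from the images.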